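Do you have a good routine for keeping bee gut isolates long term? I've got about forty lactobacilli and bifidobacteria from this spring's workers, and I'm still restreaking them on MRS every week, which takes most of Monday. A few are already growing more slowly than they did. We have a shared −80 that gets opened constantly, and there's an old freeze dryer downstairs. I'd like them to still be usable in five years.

Stop restreaking and freeze everything this week, since serial passage selects for lab adaptation. Glycerol stocks at −80 should comfortably last five years. For the slow growers, go back to the oldest viable plate or any earlier stock you have.

Grow each isolate from a single colony at 35 to 37°C, anaerobically for the bifidobacteria. MRS with 0.05 to 0.1% cysteine and 2% fructose suits most bee strains, and may perk up the slow ones. Harvest a fresh two or three day plate into about 2 ml of broth with 20% final glycerol, making it really milky, and split it between three or four screw cap cryovials. These can go straight into the freezer. Save some cells for 16S sequencing, because months of restreaking invites contamination and swapped labels.

Keep one working set and an untouched master set in separate boxes, low down and at the back, where door openings matter least. Put a third set in another freezer, ideally in another building, or in liquid nitrogen vapour. To revive a strain, hold the vial on dry ice, scrape a little onto a plate and return it unthawed. Start each experiment from frozen stock and stay within two or three passages.

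Before discarding any plates, check that every isolate grows back pure after a week frozen, allowing up to five days for colonies. Then test a handful yearly, including some bifidobacteria, and remake stocks from the masters if recovery falls.

I'd only bother with the freeze dryer if you can't find a second freezer or want to post strains. Freeze dense suspensions in 10% skim milk with 5 to 10% trehalose, dry thoroughly, seal under vacuum and store dark at 4°C. Try a few strains first, as survival varies and an old machine may leave too much moisture.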